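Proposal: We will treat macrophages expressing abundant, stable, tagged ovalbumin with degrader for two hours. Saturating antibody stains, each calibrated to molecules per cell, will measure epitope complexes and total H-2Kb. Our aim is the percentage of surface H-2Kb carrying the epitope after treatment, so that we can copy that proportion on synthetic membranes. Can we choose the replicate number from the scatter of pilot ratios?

Review: Unequal antibody brightness is already dealt with by the calibration.

I paused over the denominator, since one that grows with treatment makes a response look smaller. Total H-2Kb may well grow here, as peptides probably limit its surface level and the degrader supplies a flood of them. That would spoil an estimate of how much the number of complexes increases.

You, however, want the share of H-2Kb occupied after treatment. Any added molecules belong in that denominator, so the ratio is right whether the total rises or not. Calculate it for each independent pilot culture, take the standard deviation s, and plan about (s/e)² cultures for a desired standard error e.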